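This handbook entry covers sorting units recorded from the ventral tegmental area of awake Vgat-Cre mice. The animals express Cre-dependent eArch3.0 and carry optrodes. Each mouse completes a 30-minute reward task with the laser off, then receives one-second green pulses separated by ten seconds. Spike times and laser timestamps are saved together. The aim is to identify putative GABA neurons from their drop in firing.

During continuous illumination, eArch3.0 inhibition of these cells can weaken within a minute, making eNpHR3.0 preferable for long suppression. Here each pulse lasts one second, so keep eArch3.0.

1. Calculate each unit's light-off minus light-on firing rate to measure its response.
2. Shuffle the light-on and light-off bins to estimate chance differences.
3. Accept decreases exceeding 95% of shuffled differences, because identification requires only a brief response.
4. Inspect your own pulse-aligned rasters to confirm reliable responses, because opsin comparisons are limited and findings differ among labs.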